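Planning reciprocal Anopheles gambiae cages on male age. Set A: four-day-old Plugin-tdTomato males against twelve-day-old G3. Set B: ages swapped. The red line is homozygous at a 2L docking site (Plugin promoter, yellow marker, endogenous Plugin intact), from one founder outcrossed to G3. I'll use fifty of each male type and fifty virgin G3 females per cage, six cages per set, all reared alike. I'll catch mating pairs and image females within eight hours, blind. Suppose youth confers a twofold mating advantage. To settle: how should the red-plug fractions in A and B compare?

Red plugs should make up about two thirds of those scored in A and about one third in B.

With equal numbers of competitors, a twofold advantage gives young males two matings for every one by old males. The young males are red in A and unmarked in B. Homozygosity means every transgenic male carries the label, and imaging within eight hours catches the plug before it is digested, so plug colour should identify the mate.

Could carrying the transgene make the red males poorer competitors? A modest cost is possible, although endogenous Plugin is intact and the line was outcrossed to G3. But red males compete in both sets, so a general handicap lowers both fractions. If their relative competitiveness is c, the odds of a red plug are 2c in A and c/2 in B, and the odds ratio stays at four. For illustration, even a 30% handicap would give roughly 58% and 26%. To erase the contrast, the line would have to mate hardly at all or age very differently from G3, and nothing here suggests either.

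I'll compare the sets with cage as the replicate, six per set, and take the square root of the odds ratio as the age advantage. The reciprocal design can go ahead as it stands, with A expected to show about twice the red fraction of B.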